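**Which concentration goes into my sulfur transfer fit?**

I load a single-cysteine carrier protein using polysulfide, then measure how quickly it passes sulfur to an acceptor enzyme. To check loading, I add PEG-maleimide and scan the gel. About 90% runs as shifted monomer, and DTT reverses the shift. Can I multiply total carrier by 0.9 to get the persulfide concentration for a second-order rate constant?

**Best answer:** Not yet. That percentage supports sulfur uptake, but your donor could be wholly a sulfur-bridged dimer that comes apart when you add the label. Your constant would then be assigned to the wrong reactant.

Take carrier exactly as it enters the assay and run it unlabeled and unboiled on non-reducing SDS-PAGE, next to your labeled samples. The dimer's share of the combined dimer and monomer signal estimates crosslinking. If that share is negligible, this worry goes away. If it is substantial, labeling yield cannot supply your free persulfide concentration.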